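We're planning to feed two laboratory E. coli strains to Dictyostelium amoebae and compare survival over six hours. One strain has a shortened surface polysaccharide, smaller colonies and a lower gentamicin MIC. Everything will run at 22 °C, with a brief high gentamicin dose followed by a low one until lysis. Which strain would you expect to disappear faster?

Heat stress is the usual worry with these amoebae, but 22 °C suits them. I'm more interested in the drug that stays in the dish while they feed. Cells that gulp liquid also gulp whatever is dissolved in it, so being inside one may give only temporary shelter.

In macrophages, low-dose kanamycin can reduce internal counts and create a false strain difference, probably by this route. For amoebae and gentamicin I can only suspect the same. Your short-polysaccharide strain may vanish faster through drug sensitivity, and you would blame digestion.

Drop the low dose from the main experiment. Use the lowest concentration that kills both strains within one to two hours at your temperature, wash three times, take a baseline, and continue without antibiotics. Plate supernatants at the start, middle and end to check that outside bacteria remain a small minority. To test my suspicion, keep the low dose in a few parallel wells, and distrust a gap that appears only there.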